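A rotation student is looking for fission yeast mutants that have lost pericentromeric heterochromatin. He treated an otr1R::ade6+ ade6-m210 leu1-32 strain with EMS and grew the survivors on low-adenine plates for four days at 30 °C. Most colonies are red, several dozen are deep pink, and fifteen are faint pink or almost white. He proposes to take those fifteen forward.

**1. Has he chosen the right colonies?**

Yes. Favoring the palest colonies goes wrong when the endogenous allele is ade6-DN/N. There, even clr4∆ is distinctly pink, so the matching pinks are the ones to collect, and whiter colonies can reflect chaperone, transcription or pigment defects. His strain carries ade6-m210, with which canonical silencing mutants are faint pink to nearly white. The usual reading applies, and he should proceed with his fifteen.

**2. What should he do with them first?**

He should restreak them beside the parent and an ade6-m210 clr4∆ reporter strain, using the original medium, temperature and incubation time. He keeps those that again resemble clr4∆. The evidence on shade is qualitative and not consistent between laboratories, so this plate also checks that the expected color holds for him.

He should then streak them on rich medium and move markedly slow or temperature-sensitive isolates down the list. Chaperone mutants behave that way, and color separates them poorly in his background. Vigor without adenine is no basis for ranking, because they can outgrow clr4∆ there.

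**3. How does he establish what each mutant has lost?**

First, he measures the reporter transcript by RT-qPCR to confirm desilencing, since a failure to make pigment also gives a white colony. Next, he measures tlh or cenH RNA. A strong rise suggests a general heterochromatin defect, whereas RNAi and chaperone mutants keep these regions largely silent.

Finally, he performs H3K9me2 ChIP at native dg repeats and tlh, normalized to act1. A mutant resembling clr4∆ drops to background at both. An RNAi mutant keeps roughly a third to a half of the normal dg signal and retains the mark at tlh. ChIP at the reporter would not separate them, because both lose methylation there.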